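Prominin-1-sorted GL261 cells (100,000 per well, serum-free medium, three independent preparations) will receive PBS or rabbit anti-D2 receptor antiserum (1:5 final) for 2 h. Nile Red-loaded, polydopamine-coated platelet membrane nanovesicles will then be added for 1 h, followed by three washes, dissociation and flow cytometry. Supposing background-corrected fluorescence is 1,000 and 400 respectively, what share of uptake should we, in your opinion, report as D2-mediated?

The arithmetic gives (1,000 − 400)/1,000, or a 60% reduction. Assigning that to D2 requires receptor blockade to be the only relevant difference between the wells. However, antiserum at 1:5 makes the medium 20% rabbit serum, while the PBS wells remain serum-free. That adds roughly 10 to 15 mg/ml of protein, very little of it anti-D2 antibody, and no wash is described before the vesicles are added.

Polydopamine binds proteins readily, so albumin, immunoglobulins and other serum components will coat the vesicles. This masks the adhesive surface and commonly lowers cell binding and uptake relative to bare particles, whether or not a receptor is involved. Serum protein is likely to be in great excess over the available surface, so this effect could plausibly account for the entire drop.

The dye adds a second route to the same result. Nile Red is not covalently attached and can transfer from vesicles to cellular lipids without vesicle uptake. Albumin and lipoproteins provide a competing sink that is then washed away, selectively lowering fluorescence in the antiserum wells. Background subtraction does not correct this. If the serum was not heat-inactivated, complement could also injure the cells, although viability gating should make that a smaller concern.

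No D2-mediated share should be reported from these data. The supportable statement is that 20% antiserum lowered cell-associated Nile Red fluorescence by 60% relative to PBS, and nonspecific serum effects probably explain much of that. The experiment should be repeated against preimmune rabbit serum at 1:5, with both sera heat-inactivated, or preferably with affinity-purified antibody to an extracellular D2 epitope against matched rabbit IgG, washing before vesicle addition. Comparing D2 knockout and control cells in identical medium, using a covalent vesicle label, would give the most defensible percentage.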